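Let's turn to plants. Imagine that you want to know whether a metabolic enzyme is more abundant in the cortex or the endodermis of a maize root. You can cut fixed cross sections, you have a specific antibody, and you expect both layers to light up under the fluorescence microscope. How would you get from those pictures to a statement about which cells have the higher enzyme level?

You might measure both layers and declare the brighter one the winner. But finding the right cells doesn't guarantee that a stain ranks them correctly. In parvalbumin reporter mouse retina, two stains label the same ganglion cells, yet the large ones can be dim in one and bright in the other. That may not happen in maize, so treat it as something to test.

Above all, get a second, independent antibody to your enzyme. Put both on roots carrying no fluorescent reporter, with dyes far apart in the spectrum. On another section, give each antibody the opposite dye. Keep every image below saturation, and trace the cells using a wall stain. Now, for each antibody, subtract background and divide cortex by endodermis, using the very same cells.

Do the ratios match? Then you have support for reading brightness as abundance. Does a mismatch travel with the dye? Look at detection. Does it travel with the antibody? Titrate both and try each alone. If the conflict survives, report labeling intensity for each named setup, and take the abundance question to an independent method, such as mass spectrometry of sorted cells.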